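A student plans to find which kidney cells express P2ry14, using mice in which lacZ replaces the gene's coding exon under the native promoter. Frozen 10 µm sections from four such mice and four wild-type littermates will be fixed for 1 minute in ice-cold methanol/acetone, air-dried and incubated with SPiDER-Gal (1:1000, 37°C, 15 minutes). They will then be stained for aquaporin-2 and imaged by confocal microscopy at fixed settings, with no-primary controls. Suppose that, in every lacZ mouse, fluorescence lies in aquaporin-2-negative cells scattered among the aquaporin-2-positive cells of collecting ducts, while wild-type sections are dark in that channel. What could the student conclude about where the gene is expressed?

Let's start with what makes a cell glow. SPiDER-Gal is cleaved by β-galactosidase, and the product attaches to nearby proteins, so it largely stays put during antibody staining. Kidney has its own lysosomal β-galactosidase, which could give us a convincing false pattern. But that enzyme is also present in the wild-type littermates, and their identically treated sections are dark, so we can attribute the signal to lacZ.

Next, could lacZ be active in cells that don't normally express P2ry14? That is a serious worry with a randomly inserted transgene, which carries only part of a promoter and picks up neighbouring enhancers. Here the reporter sits at the native locus, under the gene's own regulation. Replacing the exon could remove a regulatory element, and losing the receptor could alter expression, but to mislead us either change would have to switch the gene on in a new cell type, selectively and consistently. A modest change in level is much more plausible, and wouldn't alter our assignment.

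Now we place the cells. Aquaporin-2 marks principal cells, and the negative cells scattered among them in the collecting duct epithelium are intercalated cells.

So we can conclude that P2ry14 is expressed in collecting duct intercalated cells, with no detectable expression in principal cells. This reports the gene's transcriptional activity, so it doesn't tell us where the receptor protein sits within the cell. If we also want the subtype, we can co-stain for AE1 for type A cells and pendrin for type B and non-A, non-B cells.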